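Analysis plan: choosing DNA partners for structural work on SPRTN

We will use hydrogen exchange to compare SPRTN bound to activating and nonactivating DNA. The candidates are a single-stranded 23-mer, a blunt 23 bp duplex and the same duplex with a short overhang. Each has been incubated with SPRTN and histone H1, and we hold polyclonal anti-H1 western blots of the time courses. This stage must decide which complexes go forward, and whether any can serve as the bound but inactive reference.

The existing blots will not be used to declare any DNA inactive. Short blunt duplexes can activate SPRTN, but mainly to remove about 2 kDa from H1's C-terminus. The remainder keeps roughly 90% of its mass and most epitopes, so it can pass for intact protein. Choosing from the blots could leave us comparing two active complexes while calling one inactive. We will therefore classify the candidates as follows.

1. We will attach a single Cy5 to a cysteine at H1's extreme C-terminus, so that even a short clip removes signal from the full-length band. Free dye will be removed thoroughly because it could obscure the peptide.
2. Reactions will contain 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA in 150 mM NaCl at pH 7.4 and 30°C, with sampling over two hours. Duplexes will be purified of leftover single strands. Controls will omit DNA, omit enzyme or use catalytically inactive SPRTN.
3. Samples will run on Tris-Tricine gels with the front retained. Whole lanes will be scanned for fluorescence before staining.
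4. A DNA will count as activating if any product, including the smallest, accumulates above the controls. We will confirm that products rise as full-length signal falls.
5. Full-length fluorescence, divided by its time-zero value, will be fitted to F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant. Candidates will be ranked by initial rate, k(1 − P). Fragment sizes and autocleavage will be reported separately.

The fastest activator will go forward. The inactive reference must both bind SPRTN and give no product above background. If all three candidates activate, we will use DNA-free SPRTN as the reference and acknowledge that this comparison cannot separate binding from activation. We will repeat the classification if the structural work requires a different salt concentration, DNA length or topology.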